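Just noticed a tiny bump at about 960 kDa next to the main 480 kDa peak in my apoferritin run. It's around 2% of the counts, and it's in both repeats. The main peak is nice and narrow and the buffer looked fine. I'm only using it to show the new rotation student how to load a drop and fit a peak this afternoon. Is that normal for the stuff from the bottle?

Yes, that's normal. A bump at twice the main mass is almost certainly two apoferritin shells stuck together, and 2% is unremarkable for commercial stock. With a narrow main peak and clean buffer, it's fine to use as it is.

It also gives you a few things to show the student:

- Fit the 480 kDa peak on its own, leaving the bump outside the fitting range.
- Point out that counts represent particles, so 2% dimer is about 4% of the protein by mass.
- If there's time, run a fourfold dilution. A stable dimer keeps roughly the same share, whereas overlapping landings become rarer.

Make a fresh dilution this afternoon at the concentration you just used, since dilute protein gradually sticks to the tube.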